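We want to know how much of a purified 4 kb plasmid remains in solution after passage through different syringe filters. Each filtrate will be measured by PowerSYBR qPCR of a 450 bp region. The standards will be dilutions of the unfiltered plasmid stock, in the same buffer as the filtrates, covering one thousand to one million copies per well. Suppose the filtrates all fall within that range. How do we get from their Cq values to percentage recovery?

Start with how a Cq arises. A well begins with N copies and multiplies them by a factor A each cycle, where A is one plus the efficiency. It crosses the threshold when the product reaches an amount T, so T = N × A^Cq.

Taking logarithms gives Cq = (log T − log N) / log A. Plotting the standards' Cq against log N therefore gives a line, Cq = b + m × log N, and an unknown is read as N = 10^((Cq − b)/m).

That last step assumes that a sample and a standard with the same starting copies cross the threshold together. If the sample actually multiplies by a different factor, B, its estimate is off by (B/A)^Cq, so a modest difference compounds over the run.

Such a difference arises in long-amplicon PowerSYBR assays when dilute plasmid standards are compared with DNA-rich samples such as soil extracts. Wells with little total DNA amplify less efficiently, so B exceeds A and the samples read high, even with an acceptable slope. Carrier DNA in the master mix largely closes that gap.

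Now consider what these wells contain. The filtrates hold only the same plasmid as the standards, in the same buffer and over the same range. A filtrate well with ten thousand copies has the same total DNA as a standard well with ten thousand copies. Whatever low DNA does to one, it does to the other. B equals A, the error factor is one, and the ordinary calculation holds.

Run the assay with your usual mix and fit the standard line. Convert each filtrate's Cq to copies, divide by the template volume, and multiply by any dilution factor. Divide that concentration by the concentration before filtration and multiply by 100 to report percentage recovery.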